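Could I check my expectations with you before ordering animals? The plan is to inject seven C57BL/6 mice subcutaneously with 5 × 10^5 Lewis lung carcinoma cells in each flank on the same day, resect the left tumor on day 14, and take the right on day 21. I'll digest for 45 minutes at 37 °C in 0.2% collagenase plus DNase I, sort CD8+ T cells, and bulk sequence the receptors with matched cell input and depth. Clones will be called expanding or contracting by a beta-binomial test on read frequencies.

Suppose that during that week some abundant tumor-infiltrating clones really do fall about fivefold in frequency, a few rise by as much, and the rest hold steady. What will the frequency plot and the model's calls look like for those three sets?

The left tumor stands in for the right one a week earlier, so I first wonder whether site differences could mimic change. They would have to be severalfold among abundant clones to rival your effect. These tumors share a cell line, implantation day and circulating T cell pool, so well-expanded clones should reach both in broadly similar proportions. Chance seeding matters mainly for rare clones, and the beta-binomial allows for scatter beyond simple read sampling. A clone going from 2% to 0.4% of, say, 10,000 sorted cells drops from 200 cells to 40, far beyond counting noise.

So on a log-log plot of day 21 against day 14, expect the steady clones to follow the diagonal, fanning out at low frequencies, and to be mostly called unchanged. The abundant falling clones will sit about 0.7 log10 units below the diagonal and be called contracting. The few rising clones will sit about 0.7 units above it and be called expanding.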